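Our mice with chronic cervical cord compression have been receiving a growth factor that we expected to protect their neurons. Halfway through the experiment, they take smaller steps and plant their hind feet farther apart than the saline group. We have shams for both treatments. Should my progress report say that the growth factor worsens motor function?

Report only altered gait for now. Treatment could preserve strength while increasing pain, and guarding would then make the more capable mice look worse. Run von Frey and tail flick tests alongside each remaining gait session, including in shams. Judge motor capacity against matched shams at the endpoint, using swim speed, since water unloads the paws, and rotarod. Avoid earlier rotarod training, which might provide rehabilitation. Better performance with greater sensitivity would suggest guarding. Evidence for this explanation is thin, so retest gait under a non-sedating analgesic.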